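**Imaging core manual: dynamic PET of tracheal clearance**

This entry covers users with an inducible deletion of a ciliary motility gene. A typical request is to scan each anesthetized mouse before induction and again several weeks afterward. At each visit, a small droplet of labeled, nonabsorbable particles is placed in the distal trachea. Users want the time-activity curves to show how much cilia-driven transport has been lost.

1. Replace the paired design with separate induced and uninduced groups, each scanned once after death. Whatever the scanner, a breathing mouse with paralyzed cilia can clear at around 80% of the usual rate, because outgoing air drags mucus along.
2. Euthanize by ketamine/xylazine overdose, confirm death and deposit the droplet without delay. Functional cilia carry on after airflow ends, while tracer in airways without them hardly moves.
3. Leave the bed flat and maintain the body at 37°C, since cold would mimic a ciliary defect.
4. Acquire for 15 minutes, starting within about 30 seconds, to capture the fast phase.
5. Plot the percentage of decay-corrected activity cleared, and fit approximately the first five minutes. Express the induced slope as a percentage of the uninduced slope.
6. Do not salvage live scans by subtracting an immotile strain's rate. Airflow compensates for failed cilia but gives working ones little extra.
7. Test the setup first, as this behavior has not been seen consistently everywhere. After death, normal mice should retain most of their live clearance and a known immotile strain should lose nearly all of it.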